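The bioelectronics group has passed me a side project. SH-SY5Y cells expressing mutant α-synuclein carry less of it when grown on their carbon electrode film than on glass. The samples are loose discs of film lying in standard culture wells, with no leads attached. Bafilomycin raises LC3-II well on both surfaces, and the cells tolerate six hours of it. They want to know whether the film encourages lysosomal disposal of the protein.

Electrodes and bafilomycin together make me pause. There is some evidence that electrical stimulation can strip away most of the drug's LC3-II signal. When cells are being pulsed, I therefore want the block confirmed under those pulses, in lysates taken right as they end.

These discs aren't wired to anything, though. The carbon is simply a growth surface, and the pilot already covers the conditions the cells will experience. The ordinary inhibitor experiment will do.

I'll seed film and glass at matched density, give each bafilomycin or vehicle for six hours, and lyse them together. I'll blot α-synuclein and LC3-II against a loading control and repeat with independent cultures. The comparison I care about is the proportional rise in α-synuclein with drug on each surface.

A larger rise on film would support faster lysosomal turnover there. If neither changes, six hours may be too short for this fairly long-lived protein, and I'd also check whether the film reduces its expression. I can start with the dose we have.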